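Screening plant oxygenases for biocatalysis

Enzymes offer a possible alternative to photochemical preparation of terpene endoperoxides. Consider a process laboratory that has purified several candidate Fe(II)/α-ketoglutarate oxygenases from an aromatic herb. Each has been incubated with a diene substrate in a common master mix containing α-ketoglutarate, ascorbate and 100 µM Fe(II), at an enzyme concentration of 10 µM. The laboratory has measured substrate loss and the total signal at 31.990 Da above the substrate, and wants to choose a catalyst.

The telling detail is the tenfold excess of iron over protein. Most of that metal lies outside any active site, where ascorbate maintains it as Fe(II), a reagent able to cleave peroxides. Because the ensuing rearrangement conserves mass, both readouts can look excellent while the desired compound disappears.

The screen should be rebuilt around a master mix without iron. Purify each candidate without chelators, so that its bound metal can support turnover, and add 100 µM FeSO₄ only to a duplicate well. Stop the reactions without acid and examine individual chromatographic peaks at the product mass. A peak that takes another's place in the supplemented well is a possible rearrangement product. This interpretation fits known peroxide chemistry but has little direct testing in enzyme assays. Check it by incubating the original product with Fe(II) and ascorbate alone.

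An inactive candidate may have lost its metal, so titrate in up to about one equivalent before rejecting it. Rank catalysts by the verified endoperoxide they deliver. Wherever the duplicate wells give the same products, normal supplementation is acceptable.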